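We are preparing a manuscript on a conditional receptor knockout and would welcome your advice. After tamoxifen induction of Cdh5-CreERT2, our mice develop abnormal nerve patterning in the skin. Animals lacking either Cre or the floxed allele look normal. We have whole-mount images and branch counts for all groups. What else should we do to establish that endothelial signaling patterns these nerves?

Repeat the deletion with an endothelial driver that spares perineurium, verifying with a reporter that the CD31-negative sheaths around axon bundles stay unlabeled. Those sheaths express VE-cadherin and recombine with your present driver, so receptor loss within the nerve covering could explain the pattern. Your controls cannot exclude that.

Krt19-CreERT offers the complementary test, reaching perineurium and hair follicles but not skin vessels, although its sparse activity makes a negative result weak. Until you have separated the candidates, state that the receptor is required in Cdh5-expressing cells, including endothelium and perineurium as unresolved possibilities.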